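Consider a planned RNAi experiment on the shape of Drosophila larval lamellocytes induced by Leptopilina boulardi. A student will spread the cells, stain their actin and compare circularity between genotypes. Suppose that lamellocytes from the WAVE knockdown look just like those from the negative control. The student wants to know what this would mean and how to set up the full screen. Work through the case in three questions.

Lamellocytes and plasmatocytes respond differently to the same knockdown: loss of WAVE or Arp2/3 deforms plasmatocytes and leaves lamellocytes looking normal.

**1. Would the student's result show that RNAi had failed?**

No. Lamellocytes retain their usual appearance even when WAVE is largely removed, and also when CK-666 inhibits Arp2/3. A working experiment and a failed one would give the same picture, so WAVE cannot serve as the positive control.

**2. Which knockdowns would reveal a working assay?**

RNAi against frl, Rac2 or Cdc42 would, because each makes lamellocytes stellate. The projections add perimeter relative to area, which lowers circularity, defined as 4π × area/perimeter².

**3. Which driver and crosses should the full screen use?**

The default is Tep4-Gal4. Rejecting it as a progenitor driver overlooks its activity in lamellocytes, where it drives effective knockdown. The student should cross it at 25°C to at least two lines per gene, measure Atilla-positive cells in three biological replicates, and include luciferase RNAi as the negative control and frl RNAi as the positive.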